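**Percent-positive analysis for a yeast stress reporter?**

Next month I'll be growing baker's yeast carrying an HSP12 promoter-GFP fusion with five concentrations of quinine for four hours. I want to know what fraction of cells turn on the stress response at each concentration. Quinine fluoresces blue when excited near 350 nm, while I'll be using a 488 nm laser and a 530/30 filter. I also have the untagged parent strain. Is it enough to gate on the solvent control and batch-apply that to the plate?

A cytometer records all the green light from a cell, so a cell with no GFP is scored positive if treatment brightens it beyond your cutoff. A compound's listed excitation does not guarantee safety. Trans-Ned 19 is excited at 351 and 365 nm, yet it adds signal to the GFP channel in mouse CD4+ T cells when no UV laser is used. Quinine in yeast may well be fine, and your parent strain lets you find out.

1. Grow the parent with solvent or your highest quinine concentration for four hours. Use the same medium, starting density and temperature as for the reporter strain. This comparison matters most, since a difference between these cultures cannot be GFP.
2. Wash and acquire both exactly as you will the plate, including the waiting time before reading. Keep the scatter gates and detector gain constant.
3. Set a green cutoff on the solvent sample, for instance at its 99th percentile, and apply it to the quinine sample. Overlay the histograms too. Even a modest shift matters when many cells lie just below the line.
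4. If the histograms and the fractions over the line agree within replicate variation, you need no further gates.
5. If quinine moves the peak or sends more cells over, grow the parent at all five concentrations beside the reporter cultures. Set the same percentile cutoff on each, and use it only for reporter cells at that concentration. The logic is sound, although it carries no guarantee of a better estimate than one gate would give.

Finding extra background would not mean that the stress response is false. An increase that remains against equally treated parent cells deserves to be taken seriously.

Run the two parent cultures before the full plate, and batch-apply your solvent gate only if they match.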